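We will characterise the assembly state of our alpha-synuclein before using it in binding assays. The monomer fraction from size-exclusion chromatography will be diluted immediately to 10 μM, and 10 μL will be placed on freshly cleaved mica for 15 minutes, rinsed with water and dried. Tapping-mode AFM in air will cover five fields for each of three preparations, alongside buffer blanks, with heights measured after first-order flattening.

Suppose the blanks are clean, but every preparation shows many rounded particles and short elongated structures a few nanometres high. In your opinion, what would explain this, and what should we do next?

Your protein leaves the column as monomer, and immediate dilution to 10 μM gives it little reason to assemble. Alpha-synuclein usually needs much higher concentrations and hours to days of agitation. A few oligomers could carry over or form on tube walls, but they are unlikely to be abundant in every fresh preparation.

The mica, however, does more than hold the sample. Its negative surface attracts the lysine-rich N-terminal region, somewhat as an anionic membrane does. Your droplet contains about 6 × 10¹³ molecules, enough to cover its footprint many times over. Fifteen minutes lets them accumulate, move laterally and meet at local concentrations far above that in the tube.

The water rinse then removes salt and changes the interactions holding that layer in place. Drying collapses the chains, and the receding water can gather them into beads and short strings. Little material is needed: a monomer occupies roughly 17 nm³ and generally dries to a height of about a nanometre or less, so a mound 3 nm high and 15 nm wide needs only around fifteen to twenty molecules. The tip exaggerates widths but cannot explain those heights. Clean blanks argue against buffer residue, but cannot test an artefact that requires protein.

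I think you are most likely seeing assemblies formed on the mica during adsorption and drying, from a solution that is still essentially monomeric. I would keep the preparations and check them at 10 μM in your binding buffer by sedimentation velocity, or by SEC-MALS with light scattering on the unfractionated sample for rare large species. Alongside that, deposit for seconds as well as 15 minutes, try 100- to 1,000-fold lower concentrations, and image under buffer if possible. A single species near 14.5 kDa in solution, with AFM structures whose size depends on deposition time or drying, would confirm this reading and let you proceed with the binding assays.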